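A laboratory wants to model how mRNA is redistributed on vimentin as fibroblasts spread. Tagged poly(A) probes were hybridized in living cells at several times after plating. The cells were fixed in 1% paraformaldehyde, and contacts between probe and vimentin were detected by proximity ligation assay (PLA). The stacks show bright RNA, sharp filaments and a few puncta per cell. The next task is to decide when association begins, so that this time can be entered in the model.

Most people would plot the counts and take the first time point above background. However, paraformaldehyde (PFA) can undercount mRNA–vimentin contacts, so weak early association could be missed and the onset placed too late. Sharp filaments offer no reassurance, because immunofluorescence can be unchanged while PLA signal falls.

Settle fixation before fitting anything. The probes bound while the cells were alive, so the protein should determine the fixative. After 15 minutes of recovery from probe delivery, apply methanol for 10 minutes and acetone for 2 minutes, conventionally at −20 °C. Expect more vimentin PLA signal without detectable probe loss. Preparing PFA in cytoskeletal buffer does not close the gap.

The evidence is narrow, so measure the difference locally, using about 30 cells per fixative and repeating the experiment. Compare puncta divided by RNA probe volume, and check probe volume itself for extraction. Include untagged probes and vimentin disruption (6 mM acrylamide, 4 hours) under each fixative. Then repeat the time course with whichever gives the most specific signal while preserving RNA and filaments, and estimate the onset from those data.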